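Surface-enhanced Raman scattering is meant to detect traces of a compound, using clustered silver particles to amplify its signal. Berberine does the clustering itself, so you might add plenty. But the signal peaks and then weakens, possibly because excess reverses the particles' charge and stabilises them again. In general, an input that helps at first needn't keep helping.

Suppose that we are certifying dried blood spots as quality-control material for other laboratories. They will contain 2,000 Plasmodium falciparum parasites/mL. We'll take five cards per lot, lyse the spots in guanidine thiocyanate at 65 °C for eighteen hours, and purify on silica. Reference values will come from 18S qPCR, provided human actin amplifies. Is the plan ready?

Notice that one setting is very generous, with no intermediate value to compare it against. Whenever output rises and then falls, such a choice can land on the far slope. Our eighteen hours match the surplus berberine, and parasite signal matches Raman signal. Just as a spectroscopist might discard good silver, we might reject a good lot of cards.

Our case has an added trap that the silver wouldn't teach you, which is that the control moves the opposite way. Overnight lysis in this buffer can take scarce parasite DNA below detection while actin comes up earlier. We don't know the mechanism.

So change the plan before running it. Make sure that the buffer contains 16.7% isopropanol, shake at 65 °C for one hour, then bind, wash and elute at once. Include a blank and a known low-density positive. Expect an 18S Ct of roughly 29–30, but assign values from your own eluates, and judge any later modification by the parasite result.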